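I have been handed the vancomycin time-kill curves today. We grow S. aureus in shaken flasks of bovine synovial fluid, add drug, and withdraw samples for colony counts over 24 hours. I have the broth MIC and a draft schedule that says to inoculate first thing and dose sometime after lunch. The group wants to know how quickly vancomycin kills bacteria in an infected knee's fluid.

"After lunch" won't do, because the cells aggregate as they grow, and size may affect killing. Infected joints can hold microscopic aggregates or visible clumps, so I need both before generalising. From 10^5 CFU/ml at 37°C and 200 rpm, I expect 5–30 µm aggregates around 6 hours and visible clumps around 9. Labs' results vary, so I'll pilot our isolate and fluid lot in these flasks, imaging before, at and after 6 hours. Then I'll dose one set at each size, measuring killing against dispersed counts taken at dosing.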